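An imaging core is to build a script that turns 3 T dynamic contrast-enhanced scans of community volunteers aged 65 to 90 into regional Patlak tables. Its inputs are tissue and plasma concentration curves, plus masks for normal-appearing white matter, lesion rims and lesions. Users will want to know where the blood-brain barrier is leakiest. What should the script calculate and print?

The contrast agent in a voxel is partly in plasma and partly leaked into tissue. With negligible return to the blood, the tissue concentration is

Ct(t) = vp × Cp(t) + PS × ∫Cp dt,

where Cp is plasma concentration, vp is fractional plasma volume, and the integral runs from injection to time t. Plotting Ct/Cp against (∫Cp dt)/Cp therefore gives slope PS and intercept vp.

When leakage is slow relative to flow, that slope approximates permeability P times vessel surface per tissue volume S. Doubling either doubles the slope, so ranking slopes cannot rank permeability.

In the general elderly population at 3 T, PS and vp rise together from normal-appearing tissue through rims to lesions, and towards the ventricles. Why together? Greater surface is one possibility, and shared fitting error is another. The script is the same either way.

Could vp stand in for S? For cylinders of radius r, surface divided by volume is 2/r, so S is proportional to vp/r and PS to P × vp/r. Holding vp fixed still leaves the radius unknown. Lesions can have fewer, wider vessels, so adjustment could hide a real rise in P.

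The script's steps follow from this:

1. Sample normal-appearing white matter at a depth similar to that of the lesions and rims.
2. Fit and print PS and vp for each participant and region.
3. Display the direction of each difference for users to check. Results differ across labs, and in small vessel disease, lesion vp can be lower and both values can dip in rims.
4. Fit `PS ~ region + (1 | participant)`.
5. Fit `PS ~ region + vp + (1 | participant)`. Retain the participant term, because unpairing can itself remove significance.
6. Print both contrasts together. A material change in size marks a conclusion that depends on adjustment.

Head the slope column "leakage per tissue volume", and output permeability only when a separate surface estimate is supplied.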